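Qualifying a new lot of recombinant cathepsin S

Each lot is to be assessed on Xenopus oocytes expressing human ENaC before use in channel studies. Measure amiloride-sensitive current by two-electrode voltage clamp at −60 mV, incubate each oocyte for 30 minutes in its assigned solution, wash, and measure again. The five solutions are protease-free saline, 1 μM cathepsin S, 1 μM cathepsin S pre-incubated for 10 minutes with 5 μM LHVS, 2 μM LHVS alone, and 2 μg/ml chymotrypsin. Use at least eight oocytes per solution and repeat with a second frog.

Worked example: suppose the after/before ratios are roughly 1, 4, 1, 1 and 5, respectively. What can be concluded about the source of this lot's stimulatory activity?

Let's start with the two reference groups. Saline gives 1, so incubation alone leaves the current steady, and chymotrypsin gives 5, so these oocytes have channels available for proteolytic activation. Our lot gives 4, and LHVS removes that entire increase. We now need to ask what LHVS could be blocking.

Could it be inhibiting a contaminating serine protease? That matters because even traces of a trypsin-like enzyme activate ENaC. But LHVS is a peptidyl vinyl sulfone, whose electrophile reacts with the active-site thiolate of cysteine proteases and is very poorly reactive towards ordinary serine proteases. We would need almost complete inhibition of the contaminant at only 5 μM, which is implausible. A serine protease would have left the ratio well above 1. Meanwhile, a fivefold excess for ten minutes is ample to inactivate cathepsin S.

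Could LHVS instead suppress the channel and hide continuing activation? We notice that the inhibitor-only control contains 2 μM, whereas the mixture leaves about 4 μM free. To explain our result, it would have to go from no effect at 2 μM to about 75% suppression at 4 μM, persisting after washing. That is too steep to be a reasonable explanation, though matching the concentrations would be tidier.

Finally, micromolar LHVS also inhibits related cysteine cathepsins, so it cannot identify cathepsin S by itself. However, we are applying purified recombinant enzyme at 1 μM. A rival would have to be a minor contaminant, stay active in near-neutral saline and supply most of the activation, whereas cathepsin S is abundant and notably stable at that pH.

We can conclude that the lot's roughly fourfold stimulation requires LHVS-sensitive cysteine protease activity, reasonably attributed to cathepsin S itself. There is no sign of a meaningful contribution from serine proteases or the storage buffer. If the second frog agrees, the lot qualifies for the channel studies.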